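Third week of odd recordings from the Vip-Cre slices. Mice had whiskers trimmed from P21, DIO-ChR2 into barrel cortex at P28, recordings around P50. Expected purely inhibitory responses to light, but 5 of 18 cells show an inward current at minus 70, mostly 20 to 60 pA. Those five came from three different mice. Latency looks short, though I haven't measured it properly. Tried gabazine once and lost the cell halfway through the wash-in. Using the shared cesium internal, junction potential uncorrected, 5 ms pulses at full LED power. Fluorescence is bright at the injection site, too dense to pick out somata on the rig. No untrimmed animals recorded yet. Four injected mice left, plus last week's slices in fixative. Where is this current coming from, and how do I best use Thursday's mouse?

It is most likely GABA-A current. With the junction potential uncorrected, minus 70 is about minus 80 to 85 on a gluconate or methanesulfonate internal, probably below chloride reversal. Check the recipe. Less likely is glutamate release from off-target ChR2, or photocurrent in the patched cell.

On Thursday, find an affected cell and work in this order:

- Measure latency. Onset under 1 ms indicates photocurrent.
- Step from minus 90 to 0. Reversal near your calculated chloride potential indicates GABA, so record future IPSCs near 0.
- Apply 10 µM gabazine, with the line already primed. If current survives, add 10 µM NBQX and 50 µM APV.

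Beforehand, image the fixed slices by confocal for labeled pyramidal cells. If you find them, lower the titer and inject a Cre-negative control.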